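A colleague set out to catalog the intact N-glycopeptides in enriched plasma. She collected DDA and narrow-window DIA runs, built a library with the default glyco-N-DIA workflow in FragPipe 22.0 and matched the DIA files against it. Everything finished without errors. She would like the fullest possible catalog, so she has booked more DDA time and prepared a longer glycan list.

Neither addition can complete this library. The workflow exports only glycans with UniMod identifiers, so nearly half of what she identifies may be discarded. She should check by dividing the unique peptide-glycan pairs exported by those identified. For depth, she should search her existing DIA files directly in Byonic, deriving precursor mass and charge from MS1, filter to a 1% false discovery rate and inspect important glycan assignments. DIA-Umpire is likely to yield only a quarter as much, and treating DIA as DDA in MSFragger almost nothing.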